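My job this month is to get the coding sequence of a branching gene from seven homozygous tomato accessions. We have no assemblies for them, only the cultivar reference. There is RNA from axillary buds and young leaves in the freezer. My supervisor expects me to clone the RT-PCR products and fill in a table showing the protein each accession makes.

The table invites one answer per accession, but homozygosity doesn't guarantee that. A duplicated first exon could feed a second coding sequence into the same downstream exons. With different 5′ UTRs, the scarcer transcript might amplify better and supply most of my clones. Replicates would only repeat the distortion.

I'll start by looking through the reference for extra exon copies, going many kilobases upstream. Even identical copies matter, since they may have diverged in our accessions.

The decision that counts most is the primer order. I need at least two forward primers that don't overlap, one just before the start codon and one farther up the 5′ UTR. Each gets its own reaction with a shared 3′ UTR primer. I'll run both on all seven accessions, however good the first gel looks.

Buds and leaves stay separate because copies may be expressed differently. Every product size goes into the cloning.

I'll pick roughly twelve colonies per reaction and never pool the tallies. Catching a form at amplicon frequency f with 95% probability takes ln(0.05)/ln(1−f) clones, so one at 10% needs 29. Picking more helps me find rare products but leaves the proportions just as skewed.

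Then I'll group the reads using both coding and UTR differences. An odd coding variant attached to an unusual UTR may be another copy. No singleton gets written off until I've sought it under the other primer.

An accession earns a single entry when both primers back it and nothing else recurs beyond splice variants. For the rest, I'll sequence the genomic region, upstream included, match transcripts to copies or alleles, and list each confirmed form.

If we need the predominant form, I'll do 5′ RACE from a shared exon. Copy-specific genomic PCR will show which accessions carry each copy, with absences verified by sequencing. Suspected loss of function will need complementation. I can't say how common this complication is, and I'll note that both primers could miss a divergent copy.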